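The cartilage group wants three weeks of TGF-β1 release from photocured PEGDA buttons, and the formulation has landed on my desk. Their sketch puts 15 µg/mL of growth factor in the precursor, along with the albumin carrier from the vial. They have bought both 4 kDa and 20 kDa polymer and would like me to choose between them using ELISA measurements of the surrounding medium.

Choosing a mesh size will achieve little if the growth factor is lost during curing. Light plus initiator can wipe out the ELISA signal of dilute TGF-β1, and I would expect even the looser gel to return only a small fraction. I cannot count on albumin for protection, as it may contribute to the loss.

So I will make the buttons without protein and load them last. I will start with 10% of the 4 kDa polymer, with and without 5% 3-sulfopropyl acrylate potassium salt (SPAK), an anionic comonomer that should hold back a positively charged protein. Cured buttons get a five-day PBS wash, sterilisation and rinsing, followed by 24 hours at 37 °C in five cast volumes of 2 µg/mL TGF-β1.

This approach has only been shown to sustain IL-4 in vitro, so TGF-β1 needs its own pilot. I will measure depletion of the soak against a tube without gel, then replace all the release medium at 2, 4 and 6 hours, daily through day five, and every few days thereafter. Late samples also need a cell assay. Soak strength will be my control over dose, and SPAK content my control over duration.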